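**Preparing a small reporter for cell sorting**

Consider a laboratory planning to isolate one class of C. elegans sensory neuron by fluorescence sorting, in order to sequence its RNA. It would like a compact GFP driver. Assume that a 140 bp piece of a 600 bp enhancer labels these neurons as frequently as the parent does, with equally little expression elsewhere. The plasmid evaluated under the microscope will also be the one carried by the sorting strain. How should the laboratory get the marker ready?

Ordinary trimming is sufficient for this job. It becomes unreliable when activity in a shortened fragment is used to argue that the complete enhancer can do without the missing DNA. The twk-16 enhancer illustrates the danger. Its isolated core marks DVA faintly, together with many other neurons, whereas exchanging its flanks for other sequence of the same length eliminates expression. Anyone mapping required sequence should therefore substitute flanks in addition to deleting them.

Here, the fragment retains both frequency and specificity, and the evaluated construct is itself the final tool. Nothing is being inferred about a different arrangement of DNA. Even if substitutions silenced the parent enhancer, the short reporter would go on marking the right cells. Preparation can follow the usual course.

1. Sequence the insert, promoter and cloning junctions, so that the record describes exactly what was evaluated.
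2. Maintain at least three independent lines each of the short and parent reporters, chosen by the transformation marker. These show how much ordinary variation to expect.
3. At the stage to be sorted, record how often the sensory neurons are labeled and, separately, how often other cells are. The first affects yield, and the second affects purity.
4. Choose a representative line with the short reporter, dissociate the animals, and set the sorting gates against cells from nonfluorescent worms.
5. Leave the promoter, spacing, junctions and orientation untouched. Small fragments can be sensitive to their arrangement, and the twk-16 core, for instance, stops labeling DVA when reversed.
6. Enter the construct in the strain records as a 140 bp driver for these neurons in this vector.

Flank substitutions would add cloning and injections without changing the choice of marker. The laboratory should adopt the 140 bp reporter and proceed to sorting.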